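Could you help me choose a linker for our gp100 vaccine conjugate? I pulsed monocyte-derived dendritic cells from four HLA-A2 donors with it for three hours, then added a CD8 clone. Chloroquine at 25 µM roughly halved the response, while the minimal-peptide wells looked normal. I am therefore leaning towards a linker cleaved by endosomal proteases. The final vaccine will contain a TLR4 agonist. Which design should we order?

Hold the order, because the route is still open. Chloroquine can itself lower surface HLA-A2, and abundant peptide probably saturates your clone regardless. Evidence for this is limited, so check your cells.

1. Stain HLA-A2 after every inhibitor, matching the assay's dose, duration and activation state. For each donor, divide background-subtracted fluorescence with drug by that with vehicle. If it falls, you cannot separate impaired processing from reduced HLA-A2.
2. Dilute the peptide until its response matches the conjugate's, then retest chloroquine.
3. Test 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor separately, from 30 minutes before the pulse until its end. Interpret only treatments that preserve HLA-A2 and viability.
4. Run everything with and without 100 ng/ml LPS, added alongside antigen. TLR4 stimulation can make presentation proteasome-dependent.
5. After washout, read CD107a/b at 45 minutes and interferon-γ overnight.

Base your design on the stimulated arm, which resembles your vaccine. If both proteasome inhibitors reduce presentation there and TAP blockade agrees, prioritise linkers compatible with cytosolic delivery.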